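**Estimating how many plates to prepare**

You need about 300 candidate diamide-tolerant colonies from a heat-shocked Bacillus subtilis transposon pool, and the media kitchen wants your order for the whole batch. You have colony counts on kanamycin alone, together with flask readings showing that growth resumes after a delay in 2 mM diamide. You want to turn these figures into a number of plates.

Establish the agar dose before ordering. Flask cultures probably recover by collectively consuming diamide, and scattered cells may form no colonies at even a fifth of that concentration.

Spread the pool on fresh kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM, exactly as you will in the screen. Keep the dose giving separate, satellite-free colonies at 40 hours. It may lie near 200 µM, but halving it can allow background growth and doubling it can eliminate the yield. Then calculate plates needed = 300 ÷ mean pickable colonies per plate at that dose.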